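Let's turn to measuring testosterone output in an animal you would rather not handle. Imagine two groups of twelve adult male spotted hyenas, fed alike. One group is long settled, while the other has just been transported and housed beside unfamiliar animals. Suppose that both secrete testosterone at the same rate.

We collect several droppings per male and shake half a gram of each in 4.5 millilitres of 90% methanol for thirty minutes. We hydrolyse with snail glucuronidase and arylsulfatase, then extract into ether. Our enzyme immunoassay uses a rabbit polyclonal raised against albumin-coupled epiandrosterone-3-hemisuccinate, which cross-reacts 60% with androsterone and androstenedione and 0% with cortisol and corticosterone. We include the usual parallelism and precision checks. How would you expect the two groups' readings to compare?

Let's follow testosterone out of the animal. The liver reduces and conjugates it, some leaves in urine, and the rest passes through bile to the gut bacteria. Methanol recovers the faecal metabolites, the snail enzymes free conjugates, and ether collects the freed steroids. We leave some resistant conjugates behind, but should lose a similar fraction in both groups.

Now we follow cortisol, which will probably rise in the transported males. Zero cross-reactivity with the parent hormone doesn't settle matters, because side-chain cleavage can produce 17-oxo androstanes resembling our target. Coupling through position 3 also makes the antibody fairly tolerant at that end, as its recognition of androsterone and androstenedione shows.

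However, cortisol's products ordinarily keep an oxygen at carbon 11, which epiandrosterone lacks. That lies in the part of the molecule exposed to the antibody, where an extra hydroxyl or ketone should weaken binding considerably. Neither hydrolysis nor ether extraction removes it. As a rough illustration, if these products were as abundant as our target and cross-reacted at 1%, tripling them would add only about 2%. For a 50% rise, we would need them in roughly thirtyfold excess, or binding far more strongly. That isn't excluded by the listed specificities, but it is the less likely case.

Could stress add adrenal androgens or change the droppings themselves? Adrenal precursors can yield recognised metabolites, but they would have to rival the testicular contribution of adult males. Loose stools and variable bone content can alter concentration per gram, although matched feeding and several samples per male limit this, and drying removes the water effect.

We should therefore expect broadly similar readings in the two groups, with individual scatter and no substantial false rise after transport. That follows from their equal testosterone secretion and the antibody's likely discrimination against cortisol's 11-oxygenated products.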